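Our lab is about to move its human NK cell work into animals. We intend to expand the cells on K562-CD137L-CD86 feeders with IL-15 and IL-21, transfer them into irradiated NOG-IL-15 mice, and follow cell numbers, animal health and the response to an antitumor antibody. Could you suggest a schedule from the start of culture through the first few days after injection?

Allow about two weeks for culture, but wash the cells and move them into medium without cytokines for the last 2–4 days. It is tempting to keep supplementing right up to injection. However, cells handled that way make these mice lose weight one to two days later. The animals usually recover, but irradiation deepens the loss, and some donors make it drastic. The rest prevents this, and you keep both persistence and antibody-dependent antitumor activity.

A workable conditioning dose is 0.9 Gy, given four days ahead. Avoid 1.5 Gy, which this strain tolerates poorly. Deliver ten million cells in one intravenous injection, since splitting them into two doses leaves fewer in blood and spleen. Include some irradiated mice given only vehicle.

Record weights before transfer and every day for at least three days, following your approved humane endpoints, as protection isn't established for all donors. If cell and vehicle recipients lose similar amounts, look at irradiation and handling. If only cell recipients lose weight, first try resting longer or changing donor. If weights hold, carry on with the antibody experiment.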